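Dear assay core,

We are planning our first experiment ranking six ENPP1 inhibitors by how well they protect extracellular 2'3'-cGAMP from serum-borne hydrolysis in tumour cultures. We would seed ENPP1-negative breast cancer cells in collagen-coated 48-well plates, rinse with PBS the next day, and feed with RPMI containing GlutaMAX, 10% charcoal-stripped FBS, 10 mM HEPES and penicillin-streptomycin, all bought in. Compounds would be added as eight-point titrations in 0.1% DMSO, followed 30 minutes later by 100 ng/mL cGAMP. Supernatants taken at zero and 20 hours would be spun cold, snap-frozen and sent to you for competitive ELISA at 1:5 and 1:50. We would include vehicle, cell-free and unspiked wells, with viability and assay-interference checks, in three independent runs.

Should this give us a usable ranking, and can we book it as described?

Ranking inhibitors by substrate protection requires substantial, but not overwhelming, loss of cGAMP in vehicle wells. Because the cells lack ENPP1, that loss depends on the serum. Hydrolysis in culture medium is expected with ordinary serum, whereas this experiment uses a processed product sold for its low hormone content, with no assurance of enzyme activity.

Charcoal mainly removes small lipophilic molecules, so a large enzyme could well survive. However, commercial stripping can also involve heating and alter metal content, and ENPP1 needs both its native fold and bound zinc. RPMI supplies no added zinc, and its high phosphate may slow the enzyme further. If little activity remains, every titration will look flat. Conversely, a very active lot could exhaust the substrate well before 20 hours and conceal partial inhibition. The planned vehicle and cell-free wells would diagnose either outcome, but only after six titrations had been spent.

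The measurement itself looks suitable. The spike is roughly 150 nM, low enough that substrate competition should barely affect potency. The dilutions give 20 and 2 ng/mL before any loss, so at least one should suit a typical competitive ELISA. Cellular uptake is unlikely to drain the much larger volume of medium, and cell-free wells would expose it. Toxicity and antibody interference are already checked, while cold handling and freezing limit hydrolysis after collection. Serum binding and the enzyme's bovine origin could influence the order, but both belong to the stated question of protection in serum-containing cultures.

The booking should go ahead with one precaution: first run a small cell-free time course in the exact medium and serum lot, with and without a saturating ENPP1 inhibitor. As a rough target, accept and reserve a lot giving 70 to 90% inhibitor-sensitive loss at 20 hours. Inadequate activity is a plausible risk rather than an established defect, and once that window is demonstrated, the design is very likely to separate compounds with meaningfully different potencies.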